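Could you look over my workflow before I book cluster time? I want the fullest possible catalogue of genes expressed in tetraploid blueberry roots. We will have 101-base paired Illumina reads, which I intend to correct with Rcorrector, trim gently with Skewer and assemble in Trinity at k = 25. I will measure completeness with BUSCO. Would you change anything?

Your workflow suits your goal. The detail I checked first was the assembler, because blueberry reads like yours fare badly in SOAPdenovo-Trans at k = 25 after gentle trimming. That combination finds only about half the BUSCO genes obtained after strict trimming, and I would have sent you to Trimmomatic with adapter clipping and a Q15 sliding window.

You are using Trinity, which tolerates gently trimmed reads and usually recovers slightly more genes from them. Sharing a k-mer size does not give it the other program's weakness. Stricter trimming would improve most other measures of assembly quality, but you have put gene recovery first, so the trade favors your choice.

Begin by running Rcorrector at its defaults, which generally helps completeness. Archive the raw files, since correction may hide real variants that you later want to study. Next, use Skewer to remove adapters with your gentle quality settings. Finally, assemble the surviving pairs in Trinity and run BUSCO in transcriptome mode with a suitable plant dataset. Go ahead and book the cluster time.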